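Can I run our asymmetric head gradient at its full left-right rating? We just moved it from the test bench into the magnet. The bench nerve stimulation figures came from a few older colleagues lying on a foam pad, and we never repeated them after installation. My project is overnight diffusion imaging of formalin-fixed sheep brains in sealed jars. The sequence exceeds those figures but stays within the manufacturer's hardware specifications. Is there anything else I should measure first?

You can go ahead. Bench figures are a concern when people will be scanned, because older volunteers and heads placed too far footward can inflate the face-stimulating left-right threshold. That calls for scanner measurements with imaged positioning and representative ages. Your fixed brains have no working nerves, so stimulation sets no limit here. Check amplitude, slew rate, duty cycle, and cooling against the specifications as usual, and watch the temperature during a short trial run. Label the protocol for specimens only, and leave the human limits in place for other users.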